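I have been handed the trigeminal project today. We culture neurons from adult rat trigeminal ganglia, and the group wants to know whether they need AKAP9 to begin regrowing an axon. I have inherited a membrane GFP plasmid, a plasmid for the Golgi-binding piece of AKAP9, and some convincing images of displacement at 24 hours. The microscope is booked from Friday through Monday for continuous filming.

My booking spans days, but those images only vouch for day one. In DRG neurons the fragment is useful at 24–36 hours and too damaging for extended movies. If that holds here, I would mistake dying cells for blocked ones, or end up studying weakly expressing survivors.

I will therefore film a CRISPR knockout. It sounds slow, yet in DRG cultures AKAP9 falls by 48 hours and initiation stays blocked to 64. Support for that timing is slim, and trigeminal cells may differ, so I need a pilot.

I will nucleofect 0.5–1 µg each of membrane GFP and BFP-marked Cas9 with an AKAP9 guide before plating, then refresh the medium at two hours. A non-targeting guide will be my control, and sister dishes will get AKAP9/GM130 staining at 48 hours.

Frames every 15 minutes from 24 to 64 hours should catch initiation. I will score blind, dividing initiators by viable, initially axonless cells for each rat, and compare deaths separately. The fragment stays for short tests of Golgi involvement.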